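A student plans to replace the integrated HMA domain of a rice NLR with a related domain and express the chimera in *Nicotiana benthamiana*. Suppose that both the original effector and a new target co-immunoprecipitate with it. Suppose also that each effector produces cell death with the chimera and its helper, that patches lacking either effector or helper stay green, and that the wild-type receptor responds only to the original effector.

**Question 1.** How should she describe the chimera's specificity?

**Answer.** She should report broadened recognition, just as the two bands suggest. The chimera responds to the new target, which the wild type does not, and it has kept its response to the original effector. Association and activation agree.

**Question 2.** When would a retained band mislead her, and what rules that out here?

**Answer.** It misleads when the original effector comes down without activating the receptor. Co-IP reports association with any part of the bait, directly or through other proteins. In *N. benthamiana*, for example, AVR-PikD comes down with Pikm-1 carrying the OsHIPP43 domain, although it triggers no cell death with that chimera and Pikp-2. It even comes down when Pikm-1 has no integrated domain. A domain-deleted receptor exposes that kind of association.

Her case differs because the original effector still triggers cell death. The green patches without effector exclude autoactivity, and those without helper show that the response needs the signalling partner. Whichever part of the chimera produces the band, the receptor recognises that effector. A deletion could help locate the association, but its blot could not overturn the conclusion.

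**Question 3.** What steps take her from these observations to a report?

**Answer.** She can follow the ordinary routine:

1. Show the input and immunoprecipitated samples together, so that readers can see that the proteins accumulated.
2. Present cell death scores from replicate leaves for both effectors with both receptors.
3. Put the no-effector and no-helper scores in the same figure.
4. Describe the bands as association and the cell death as activation, leaving claims of direct binding to assays with purified protein.
5. Treat disease resistance as a separate experiment.

She should then take the chimera forward as a receptor that recognises both effectors.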